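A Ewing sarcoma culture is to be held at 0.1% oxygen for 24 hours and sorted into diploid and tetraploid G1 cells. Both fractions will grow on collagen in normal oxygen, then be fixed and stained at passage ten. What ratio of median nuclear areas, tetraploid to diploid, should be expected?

Geometry suggests 1.6 for a doubled volume, but assumes that cells classified just after a stress stay as they were. Tissue often carries earlier conditions forward. Undamaged cereal leaves, for example, reveal hardiness better in a standard freezing test after weeks of winter, possibly because frost alters their membranes.

Here the earlier condition is hypoxia, which both fractions share. Its effect is known from only one line, where exposed diploids begin normally but develop enlarged nuclei by passages six to ten, possibly through failed cytokinesis. Expect a ratio near one, easily misread as no enlargement.

Because sorting leaves the exposure's effects in place, the denominator should be never-exposed diploids at the same passage, which keep their size. Measure every fraction after sorting, at intervals and at passage ten, and confirm ploidy by cytometry. Against that reference, both exposed fractions should appear enlarged.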